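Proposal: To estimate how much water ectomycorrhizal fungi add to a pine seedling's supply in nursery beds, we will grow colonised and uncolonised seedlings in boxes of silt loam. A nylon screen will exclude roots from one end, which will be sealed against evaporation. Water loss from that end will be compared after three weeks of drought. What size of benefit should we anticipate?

Review: Unequal evaporation would be the obvious objection, but the seal disposes of it. The harder problem is that the reference treatment must draw water through an artificial boundary. If a boundary holds back the reference more than the treatment, subtraction counts that handicap as a benefit.

Loam can lose hydraulic contact with mesh as it dries, probably through shrinkage, and hyphae seem to reconnect it. I suspect the same of your silt loam and screen, though the evidence comes from another soil and fungus. I can't predict the size, but uncolonised boxes would stay too wet, inflating the estimate for open beds.

Please test whether the screen behaves as a partial air gap. Dry saturated, fungus-free cores from the top, packed to box density, with and without a screen at mid-height. Weigh them twice daily and log tensiometers 1.25 cm above and below the middle. A larger potential difference with the screen, at similar flux, indicates a barrier. Then use each box's root-side moisture to predict its far-end moisture under both conditions. Uncolonised boxes should fit the screened prediction. Claim extra extraction only where colonised boxes dry beyond the unscreened one.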